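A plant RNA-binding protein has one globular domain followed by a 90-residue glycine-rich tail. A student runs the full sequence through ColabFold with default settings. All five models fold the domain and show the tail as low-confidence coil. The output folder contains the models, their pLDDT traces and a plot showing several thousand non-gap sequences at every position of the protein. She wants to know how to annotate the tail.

Start from how the prediction arises. AlphaFold2 draws structural information from the sequences aligned at each position. ColabFold's MMseqs2 search can leave low-complexity repeats nearly unaligned, and such regions tend to emerge as coil. Coil can therefore reflect missing input, in which case a Jackhmmer search may change it.

That explanation requires low depth over the tail. Here every position has thousands of sequences, so it does not apply, and another search should add little. Annotate the tail as predicted to be disordered, and treat its particular coordinates as arbitrary.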